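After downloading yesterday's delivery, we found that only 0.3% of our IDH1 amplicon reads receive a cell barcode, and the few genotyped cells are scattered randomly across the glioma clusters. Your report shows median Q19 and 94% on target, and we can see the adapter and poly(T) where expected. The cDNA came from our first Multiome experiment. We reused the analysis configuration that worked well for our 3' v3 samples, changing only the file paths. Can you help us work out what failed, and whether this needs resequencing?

The likeliest cause is the barcode whitelist, and you shouldn't need to resequence. Multiome uses a different list from 3' v3, so your few assignments are probably chance matches.

1. Replace 3M-february-2018 with the gene expression version of 737K-arc-v1 from Cell Ranger ARC. Take care, because the ATAC list has the same filename. Keep the 16 base barcode and 12 base UMI.
2. Test 100,000 reads. Assignment should jump to well over half.
3. If it stays low, compare the commonest 16 base sequences following the adapter with your filtered Cell Ranger barcodes, removing the "-1" suffix and trying both orientations. Little overlap suggests the wrong sample's files or cDNA.

Then rerun everything and discard the old calls. Mutant cells should concentrate in the tumour clusters.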